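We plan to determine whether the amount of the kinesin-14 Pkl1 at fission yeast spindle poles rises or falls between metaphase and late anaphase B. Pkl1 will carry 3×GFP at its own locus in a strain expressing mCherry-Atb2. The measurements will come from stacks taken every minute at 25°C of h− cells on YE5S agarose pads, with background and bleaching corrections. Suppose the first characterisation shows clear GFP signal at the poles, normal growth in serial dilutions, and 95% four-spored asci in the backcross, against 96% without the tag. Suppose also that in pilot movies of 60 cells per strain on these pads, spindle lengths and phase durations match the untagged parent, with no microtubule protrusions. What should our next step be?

The first worry with three GFPs on a motor is that we might end up measuring a damaged protein. Normal growth says little here, because cells lacking Pkl1 grow well, and 95% against 96% four-spored asci is only modest reassurance in a cross that includes an untagged copy. The movies tell us more. Losing Pkl1 weakens the anchoring of minus ends and lets microtubules protrude from the poles, so 60 cells with normal spindles and no protrusions argue for a working protein.

Now consider the green light collected from a pole. It includes tagged Pkl1, but also the glow of the medium and the cell, and any leakage from mCherry. YE5S does fluoresce, but diffusely, and your spots stand clearly above it. Leakage could matter because tubulin near the poles changes during anaphase, yet mCherry contributes very little through ordinary GFP filters.

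Could the brightness change while the amount stays constant? Bleaching would imitate a fall, and you are already correcting for it. GFP maturation could imitate a rise, but a large effect would require much of the pole pool to be newly made, and nothing here suggests that. Poles also move in depth, which stacks spanning the cell will accommodate.

That leaves the surroundings of the spot. At metaphase the poles are roughly two micrometres apart, far enough to measure separately. By late anaphase they sit at the edges of smaller daughter nuclei, so the neighbouring nuclear and spindle fluorescence may differ. A small measuring region and a local background estimate should limit that effect, and both fit within your planned analysis.

Your next step is to collect the real movies with this strain under the pilot conditions. Measure the summed intensity at each pole in a region of fixed size, apply your corrections with the background taken locally, and compare metaphase with late anaphase B within each cell, across independent cultures. I am fairly confident that this will reveal any substantial rise or fall, and I see nothing in the characterisation that calls for more validation first.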